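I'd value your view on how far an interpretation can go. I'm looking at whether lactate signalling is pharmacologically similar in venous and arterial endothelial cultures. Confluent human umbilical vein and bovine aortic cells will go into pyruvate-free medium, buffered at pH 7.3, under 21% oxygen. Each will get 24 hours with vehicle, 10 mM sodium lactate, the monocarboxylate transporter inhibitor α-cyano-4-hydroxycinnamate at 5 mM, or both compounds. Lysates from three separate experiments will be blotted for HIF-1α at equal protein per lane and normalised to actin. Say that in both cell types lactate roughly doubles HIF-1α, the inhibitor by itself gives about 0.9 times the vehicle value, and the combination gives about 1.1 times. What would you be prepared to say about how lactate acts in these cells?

The first thing I notice is the inhibitor, because at 5 mM it blocks the mitochondrial pyruvate carrier as well as several plasma membrane monocarboxylate transporters. Could that explain the reversal? It would have to lower HIF-1α by that route, yet keeping pyruvate out of mitochondria should leave more in the cytosol, which would tend to stabilise the protein. And the inhibitor alone gives 0.9, so there is little sign of general suppression. Lactate's effect falls from about 2-fold to about 1.2-fold over its matching control, and blocked uptake is the simplest explanation.

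So, provided the three experiments agree, I'd say that lactate raises HIF-1α protein in oxygenated endothelial cells at constant medium pH, and that roughly 80% of the rise is sensitive to the inhibitor. That supports lactate entering through a monocarboxylate transporter and acting inside the cell. Your venous and arterial cultures are pharmacologically alike in this respect. Conversion to pyruvate and inhibition of the prolyl hydroxylases is a plausible next step, which I'd offer as a hypothesis.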